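A plastic bead in polluted water can collect half its final load in a quick initial burst. A single exponential drawn through zero has no term for that burst, so it inflates its rate constant. The inflation differs among plastics and can reverse their ranking.

Magnetic resonance analysis of cocoa butter has a related weakness. With one decay shape allotted to each crystal form, it reports a form that X-rays cannot find, probably because that term mops up unexplained signal. In each case, rigidity in one part of a model produces a false finding in another.

**Exercise**

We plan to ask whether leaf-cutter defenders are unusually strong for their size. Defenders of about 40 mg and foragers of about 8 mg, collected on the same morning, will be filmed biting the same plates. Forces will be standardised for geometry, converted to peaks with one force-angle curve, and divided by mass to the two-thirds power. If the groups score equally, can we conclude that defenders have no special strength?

**Solution**

The single curve is the rigid part, like the forced origin or the allotted decay shape. The group difference receives its error, which, as with the plastics, need not cancel. Foragers open wider and may be generously compensated for an angle that suits them, while defenders get too little compensation. Evidence from one species points this way, so a tie could hide a real advantage.

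The conclusion would be premature. Optimal opening angle can vary with body size, and a narrower bite need not be nearer the optimum. Test at least eight ants per size class across several spacings. Build each class's curve from its anatomy, fit its optimum separately, and normalise the curve to its maximum. Divide each force by the matching value, and only then compare the groups.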